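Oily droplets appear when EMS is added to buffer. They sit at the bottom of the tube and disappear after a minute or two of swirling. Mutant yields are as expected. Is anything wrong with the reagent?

No, that is how EMS normally behaves. It is an oily liquid, about 1.2 times as dense as water, and takes a little time to dissolve, so it sinks as droplets and disappears with mixing. With your expected mutant yields, there is no reason to replace it or change the dose.

Just make sure that the droplets have gone before the solution meets your sample, since contact with undissolved EMS gives a very high local dose. The easiest way is to dissolve it in buffer at twice the final concentration, check the bottom of the tube against the light, and combine it with an equal volume of your suspension. Use room temperature buffer and swirl in a tightly capped tube in the fume hood.

Make the solution just before use, because EMS hydrolyses in water, and keep the stock tightly closed and dry, stored as the label directs. A fresh bottle is worth considering if yields fall or toxicity changes noticeably under the same conditions. Otherwise, carry on as you are.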